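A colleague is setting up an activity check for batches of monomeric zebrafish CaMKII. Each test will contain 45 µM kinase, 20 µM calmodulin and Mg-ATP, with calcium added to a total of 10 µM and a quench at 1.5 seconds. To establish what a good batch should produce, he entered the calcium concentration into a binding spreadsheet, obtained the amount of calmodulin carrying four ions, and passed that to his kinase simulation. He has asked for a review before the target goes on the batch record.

This target could be around a hundredfold too high, which would make sound batches appear nearly dead.

The main fault is the spreadsheet's assumption that calmodulin is at equilibrium with the entered calcium concentration. In his tube, 80 µM of sites compete briefly for 10 µM of ions. The C-lobe loads slowly and retains calcium, while the N-lobe quickly lets it go, so few molecules are likely to carry four. Even excess kinase cannot draw them all into that state.

He also excludes calmodulin that binds kinase first and completes loading later. That omission lowers output severalfold, so correcting it alone would leave the larger problem untouched.

I recommend rebuilding the calculation. He should treat calcium as a conserved total and write mass-action equations for eighteen species, comprising nine lobe occupancies, from zero to two ions on each, with and without kinase. For every loading step, the ratio of calcium Kd values for free versus bound calmodulin must match the ratio of kinase Kd values before versus after loading. Fits to dissociation time courses will show how much of that ratio belongs to each rate. Occupied subunits should then pair and phosphorylate, starting from about 1 per second for four ions and 10 to 20 times less for a single loaded lobe.

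Next, he should sample the uncertain constants and rank their partial rank correlations with product at 1.5 seconds, paying attention to subunit pairing and binding of calcium-free calmodulin. Plots of free calcium and all occupancies should show no more than 2.5 µM fully loaded calmodulin altogether.

The size of the discrepancy is a model estimate for well-mixed monomers, without experimental confirmation, and zebrafish rates may differ. He should run both calculations and measure a time course from a trusted batch before setting a pass mark.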